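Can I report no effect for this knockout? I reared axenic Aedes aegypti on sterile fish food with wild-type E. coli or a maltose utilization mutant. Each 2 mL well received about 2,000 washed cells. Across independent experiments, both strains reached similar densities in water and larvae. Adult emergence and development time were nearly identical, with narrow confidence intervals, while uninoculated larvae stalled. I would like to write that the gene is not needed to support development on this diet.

Yes, you can. A normal result is suspect when larvae start with a heavy inoculum, around 10⁸ CFU/mL, because digesting all those cells grown in rich medium probably replaces the missing nutrients. Your wells began at 2,000 cells in 2 mL, or 10³ CFU/mL. Nearly all the bacterial biomass was therefore made on the larval diet, without that gene, and it still supported development. Report the difference from wild type with its confidence interval, include your bacterial counts, and keep the claim specific to these rearing conditions.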